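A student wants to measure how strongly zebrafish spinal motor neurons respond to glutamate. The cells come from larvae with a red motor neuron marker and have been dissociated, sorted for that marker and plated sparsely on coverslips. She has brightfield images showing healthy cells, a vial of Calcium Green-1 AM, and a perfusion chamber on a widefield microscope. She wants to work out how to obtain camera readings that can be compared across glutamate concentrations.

The usual approach is to put AM dye directly on the cells, and its flaw is that it loads nearly any cell it reaches. In a larva, exposing the cord therefore risks labeling interneurons, as well as cutting motor axons. There, one removes only the skin and bathes intact muscle for an hour, apparently letting peripheral axons select the motor neurons. These cells, however, are already sorted and lying on glass. There is no muscle to preserve, and the marker establishes identity, so direct loading is right.

The calculation follows from what the camera collects. A reading over one soma is approximately M = B + A × g(c), where B is background, g(c) describes the dye's brightness at calcium concentration c, and A combines dye amount, illumination and collection efficiency. Subtracting background leaves F = A × g(c). At rest, F0 = A × g(c0). Thus (F − F0)/F0 = g(c)/g(c0) − 1, and the unknown factor A cancels, provided it stays steady.

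1. Prepare a few micromolar dye in recording saline from a DMSO stock containing Pluronic F-127.
2. Cover the cells for about thirty minutes in the dark, adjusting the time if they are faint or show bright internal spots.
3. Rinse, then wait another twenty to thirty minutes for cellular esterases to finish activating the indicator.
4. Outline healthy red cells and a nearby empty region for background.
5. Record a resting period, then apply each glutamate concentration, allowing washout and recovery between applications. Include a saline-only application to reveal flow artifacts.
6. Subtract background, average about ten resting frames for F0, and calculate each cell's peak ΔF/F.
7. Compare peaks with baseline noise and plot them against concentration, summarizing by independent culture.

Bleaching or leakage changes A, so she should check that the baseline recovers. Large responses may also saturate the dye, which means that a plateau need not mark the cell's maximum response.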